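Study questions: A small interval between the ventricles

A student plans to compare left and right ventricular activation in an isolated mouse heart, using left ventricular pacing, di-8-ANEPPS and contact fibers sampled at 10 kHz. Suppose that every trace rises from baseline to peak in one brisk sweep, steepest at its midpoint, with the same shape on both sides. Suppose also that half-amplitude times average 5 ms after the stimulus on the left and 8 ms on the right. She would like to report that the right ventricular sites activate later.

Question 1. When does half-amplitude timing give a misleading right ventricular delay?

Answer. It does so when the upstroke has two phases, a quick rise and then a slow approach to the peak. The slow portion increases the total height, so the halfway level is reached later. This often happens over the right ventricle in this kind of preparation, and affected sites trail electrodes by about 2 ms on average. A delay of 1–3 ms at such sites calls for retiming at the derivative peak, reporting both timings and obtaining electrode confirmation.

Question 2. Which fact decides whether that concern applies to her heart?

Answer. All her upstrokes have a single rapid phase, so there is no slow portion to shift the threshold. She can trust that shape because her dye and sampling are fast enough to reveal a second phase. Each trace is also steepest at its midpoint, which means derivative timing would give the same answer. For uniform upstrokes recorded with a fast dye, half-amplitude timing matches electrodes on average as well as derivative timing does.

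Question 3. How should she calculate and report the result?

Answer. She should follow the ordinary procedure. For each beat, she measures the resting baseline and the peak, and sets the threshold halfway between them. She finds when the upstroke crosses that level, interpolating between samples, and subtracts the stimulus time. She averages over beats at each site, and then over the sites in each ventricle. Finally, she subtracts the left mean from the right mean, which here gives 8 − 5 = 3 ms.

The right ventricle can truly activate late. She should keep her half-amplitude map, state the pacing site and timing criterion, and report that the right ventricular sites activate about 3 ms after the left.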